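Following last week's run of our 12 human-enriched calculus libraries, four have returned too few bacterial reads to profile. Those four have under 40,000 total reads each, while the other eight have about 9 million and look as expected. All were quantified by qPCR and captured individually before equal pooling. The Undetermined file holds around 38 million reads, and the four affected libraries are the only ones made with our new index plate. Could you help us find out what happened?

Your missing reads are almost certainly in the Undetermined file because the new plate's indexes don't match the sample sheet. Four libraries at about 9 million each would account for nearly all of those 38 million, so you probably only need to demultiplex again.

Ask the provider for the most frequent unknown index pairs, listed in Top_Unknown_Barcodes.csv from BCL Convert or Stats.json from bcl2fastq. You can also count them from the Undetermined read headers. Expect four pairs with roughly 9 million reads each, and compare them with the sheet and the plate documentation:

- Most likely, the i5 was entered in the wrong orientation, since the requirement varies with instrument and software. If i7 matches and i5 is the reverse complement, correct it for those four only. Check for a reversed i7 or swapped columns as well.
- If the pairs belong to other wells or another index set, the wrong list was used or the plate was rotated. Confirm sample identities from the bench records before relabelling.
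- If only the first bases match, the new indexes may be a different length. Demultiplex those four separately with the appropriate index cycle settings.
- If one index is mostly Gs or Ns, that index read probably failed. The other index alone can rescue the data if it is unique within the lane.

Have the provider rerun demultiplexing with the corrected sheet, and ask now that they keep the raw run folder. Avoid loosening the mismatch allowance, which risks mixing samples. Afterwards, check that the other eight counts barely change, and compare genetic sex or mitochondrial haplotypes with any screening data. Discard the original small files, as they may be misassigned reads.

If no clear pairs emerge, check how much of Undetermined is PhiX and confirm the plate's adapter compatibility with its supplier. You can then resequence the remaining captured material, probably without repeating the captures.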